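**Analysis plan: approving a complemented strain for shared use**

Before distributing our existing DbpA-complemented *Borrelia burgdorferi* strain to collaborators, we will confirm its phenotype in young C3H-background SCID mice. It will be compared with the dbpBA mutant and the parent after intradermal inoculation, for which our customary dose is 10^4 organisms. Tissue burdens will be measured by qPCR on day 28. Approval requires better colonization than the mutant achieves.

**Dose selection.** Rescue can be seen only where the mutant has a visible deficit. Although 10^4 organisms expose that deficit in normal mice, the mutant can equal its parent at this dose in SCID mice while falling short at about 10^3. A functional complemented strain could therefore appear to add nothing. Because the dose dependence has only anecdotal backing, we will verify it first, giving small SCID groups the parent or mutant at 10^4 and 10^3. A dose qualifies if the parent infects reliably and the mutant is clearly lower on day 28.

**Main comparison.** All three strains will receive the same qualifying dose. We will compare log burdens between the complemented strain and the mutant, with the parent as a reference. Functional DbpA improves day 28 colonization in SCID mice at 10^3, so we expect an increase there.

**Decision.** We will use 10^4 if both doses qualify, and 10^3 if it alone qualifies. If neither qualifies, we will test nearer the parent's infectious threshold before judging rescue. The strain will be approved if it clearly exceeds the mutant at a qualifying dose.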